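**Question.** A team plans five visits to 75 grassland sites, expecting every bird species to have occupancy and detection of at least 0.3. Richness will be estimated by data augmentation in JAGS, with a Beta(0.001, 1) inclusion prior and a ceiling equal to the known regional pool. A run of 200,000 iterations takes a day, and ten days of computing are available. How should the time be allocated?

**Model answer.** One might reserve days for testing higher ceilings, but the known pool makes that unnecessary. The allocation really depends on whether run length buys convergence. It may buy very little when a discrete variable can move only during a rare configuration of many others, because nearly all the added iterations are spent waiting.

Each inclusion indicator must wait until its species is absent from all 75 sites. This is the probable, though unconfirmed, reason for poor mixing in well-covered communities. Here the chance of missing a species is at most [1 − 0.3(1 − 0.7^5)]^75, below one in a billion. A single ten-day run could exhaust the budget and leave richness unconverged.

The team should anticipate this, since in such fits R-hat for richness is highest, beyond 1.5 and sometimes infinite, when virtually every species has been found. Sparse data generally spare the indicators, at the price of wide and often inflated estimates. A sensible schedule gives one day to a pilot confirming completeness, three to runs with contrasting initial indicators, and four to alternative priors and covariates. The last two are held in case the hyperparameters, diagnosed separately, need longer. Richness is inspected chain by chain, and lasting immobility is reported with the estimate.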